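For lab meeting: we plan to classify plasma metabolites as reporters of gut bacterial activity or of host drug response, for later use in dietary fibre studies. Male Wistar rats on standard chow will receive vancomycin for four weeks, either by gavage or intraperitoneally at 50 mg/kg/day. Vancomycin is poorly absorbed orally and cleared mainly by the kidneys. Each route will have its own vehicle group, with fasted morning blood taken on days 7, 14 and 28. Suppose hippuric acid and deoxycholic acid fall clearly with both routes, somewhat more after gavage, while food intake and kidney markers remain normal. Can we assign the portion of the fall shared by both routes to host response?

We want gavage to represent gut exposure and injection to represent host exposure, so let's see what else separates the groups. Each route has its own vehicle, which covers handling and injection stress. Fasted morning sampling limits meal and circadian effects, normal food intake argues against reduced dietary precursors, and normal kidney markers make a large change in hippurate clearance unlikely.

Now we need the injected rats to have undisturbed gut bacteria. Mainly renal clearance still leaves room for a little drug to enter the intestine through bile or across the gut wall, and poor absorption means that whatever arrives stays there. A 300 g rat receives 15 mg a day. If we guess that just 1% reaches about 10 mL of gut contents, we get roughly 15 micrograms per mL, whereas susceptible Gram-positive bacteria are inhibited at around one or two. That fraction is only illustrative, but a very small leak would suffice, and we are dosing for four weeks.

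Then we look at which metabolites fell. Deoxycholic acid is made by bacterial 7-alpha-dehydroxylation, largely by vancomycin-sensitive clostridia. Hippurate is conjugated by the host, but much of its benzoate comes from bacterial metabolism of plant compounds in chow. A fall in both, larger after gavage, is just what we would expect from two different gut doses of the same antibiotic. The host explanation also has a difficulty, because gavage gives very little systemic exposure. A direct host effect should be much stronger after injection and has little reason to be shared.

So we cannot assign the shared fall to host response, and doing so would carry a serious risk of discarding two useful bacterial reporters before the fibre studies. We should treat both as probably microbial, and measure faecal vancomycin and bacterial composition in the injected rats and their vehicle controls before using that arm as a host-only reference for any metabolite.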